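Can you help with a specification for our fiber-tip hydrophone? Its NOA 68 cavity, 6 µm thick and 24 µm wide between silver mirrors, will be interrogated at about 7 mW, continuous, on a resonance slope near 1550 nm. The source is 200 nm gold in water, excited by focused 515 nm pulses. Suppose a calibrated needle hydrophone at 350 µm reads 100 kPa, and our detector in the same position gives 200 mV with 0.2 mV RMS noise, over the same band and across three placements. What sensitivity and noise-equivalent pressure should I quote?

Seven milliwatts is appreciable in such a small polymer cavity, because the silver absorbs some of it and the resulting warming shifts the resonance. That would undermine a specification extrapolated from a low-power spectrum, or one taken while the bias point was wandering. Here, though, the tip is water-cooled and settles quickly under continuous light, and you measured the response and noise at the operating power. Any steady thermal shift is already included, and agreement across three placements argues against significant drift.

The sensitivity is 200 mV divided by 100 kPa, so quote 2 mV/kPa (2 µV/Pa). The noise-equivalent pressure is 0.2 mV divided by that sensitivity, so quote 0.1 kPa, or 100 Pa RMS, over your measurement band. This assumes that both signal amplitudes use the same convention, such as peak positive.

Alongside those figures, state the bandwidth, any averaging, the 7 mW interrogation near 1550 nm, and the reference needle's diameter and 350 µm distance. Both figures inherit the needle's measurement uncertainty, so two significant figures are plenty.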